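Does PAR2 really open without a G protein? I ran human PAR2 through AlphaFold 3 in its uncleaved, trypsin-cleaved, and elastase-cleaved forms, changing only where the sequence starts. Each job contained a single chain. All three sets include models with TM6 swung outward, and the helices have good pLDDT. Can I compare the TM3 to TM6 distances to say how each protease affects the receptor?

You changed only the start, so every input still carries the disordered C-terminal tail. AlphaFold 3 can tuck it into the G protein cavity, where it may prop the helices open even at low pLDDT. Look for it there, then cut all three sequences at the same position just after helix 8 and predict about 100 models each. Deleting the tail from finished models cannot undo its influence. Opening that vanishes on rerunning implicates the tail, while remaining differences between the forms are hypotheses to test in signaling assays.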